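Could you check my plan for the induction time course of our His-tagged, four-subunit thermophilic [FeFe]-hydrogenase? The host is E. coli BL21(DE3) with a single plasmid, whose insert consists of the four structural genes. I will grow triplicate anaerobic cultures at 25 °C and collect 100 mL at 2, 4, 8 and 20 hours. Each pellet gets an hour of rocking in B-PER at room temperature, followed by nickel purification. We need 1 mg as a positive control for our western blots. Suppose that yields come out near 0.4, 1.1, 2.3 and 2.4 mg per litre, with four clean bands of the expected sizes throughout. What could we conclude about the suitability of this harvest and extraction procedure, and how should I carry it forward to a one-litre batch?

The first concern arises inside the cell. E. coli lacks the maturases HydE, HydF and HydG, and the plasmid supplies only structural genes, so the hydrogenase should lack a complete H-cluster and be inactive even after anaerobic growth. An hour in B-PER, if done in air, could also damage its iron-sulfur clusters. However, a western control is denatured before use and needs only the right polypeptides, so neither issue matters here.

Extraction might leave some protein in the insoluble fraction, but the yields are measured after purification and already include that loss. Proteolysis at room temperature is possible, although clean, full-sized bands at every time point would argue against significant damage. Detergent could separate untagged subunits from the tagged one, but recovering all four would show that they reach the eluate. Host proteins can bind nickel too, yet are very unlikely to mimic all four expected sizes while accumulating with induction.

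That leaves timing and quantity. Extending induction from 8 to 20 hours gains only 2.4 − 2.3 = 0.1 mg per litre, probably within replicate variation. At 8 hours, one litre should give 2.3 mg/L × 1 L = 2.3 mg. A larger vessel could change growth or recovery, but even a halved yield, 2.3 ÷ 2 = 1.15 mg, would meet the requirement. Harvesting at 4 hours would leave almost no margin.

Those results would therefore show that the harvest and extraction procedure is suitable for producing a western blot positive control, without establishing its suitability for active enzyme. Grow the litre under the same conditions, harvest at 8 hours, and use the same extraction and purification, scaling B-PER and nickel resin in proportion to pellet mass. About 2 mg with the same four bands is the expected outcome, and confidence in exceeding 1 mg is high.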